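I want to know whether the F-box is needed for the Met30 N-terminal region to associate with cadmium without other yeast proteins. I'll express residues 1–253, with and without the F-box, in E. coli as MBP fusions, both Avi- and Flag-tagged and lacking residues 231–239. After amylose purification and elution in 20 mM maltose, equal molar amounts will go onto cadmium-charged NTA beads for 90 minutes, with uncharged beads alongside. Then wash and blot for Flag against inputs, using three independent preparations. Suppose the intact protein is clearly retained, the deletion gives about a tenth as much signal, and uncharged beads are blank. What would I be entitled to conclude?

Cadmium held on NTA has free coordination sites that can capture exposed cysteines, histidines and other ligands on a protein. The blank uncharged beads show that retention requires the metal, and production in E. coli excludes a contribution from other yeast proteins.

Could MBP be what sticks? It is large, and uncharged beads would not reveal a tag that binds cadmium. However, both constructs carry the same MBP, Avi and Flag tags, lack the same residues 231–239, and go on in equal molar amounts in the same maltose buffer. Any binding by the tags should appear in both, so the deletion's signal puts a ceiling on it of about a tenth of the intact signal. For MBP to create the difference, it would have to bind cadmium or obstruct Met30 in only one construct, and nothing suggests that. The tag is not a reasonable explanation for a tenfold difference measured against inputs across three independent preparations.

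Removing the F-box could take away the metal ligands themselves or the structure that positions ligands nearby. Either would count as a requirement for the F-box, so the question is answered without locating the contact residues.

I would be entitled to conclude that this Met30 N-terminal fragment associates with immobilised cadmium without any other yeast protein, and that the F-box is needed for efficient association, with roughly 90% of retention lost when it is deleted.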